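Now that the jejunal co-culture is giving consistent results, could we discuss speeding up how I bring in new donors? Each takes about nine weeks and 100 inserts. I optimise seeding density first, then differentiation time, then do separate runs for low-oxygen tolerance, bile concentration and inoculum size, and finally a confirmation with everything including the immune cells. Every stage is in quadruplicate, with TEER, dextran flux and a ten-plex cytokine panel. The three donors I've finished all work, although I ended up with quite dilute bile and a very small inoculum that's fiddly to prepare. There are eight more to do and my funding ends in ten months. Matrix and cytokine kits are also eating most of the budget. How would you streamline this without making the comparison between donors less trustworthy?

I'd stop optimising each donor and qualify all eight on one fixed protocol. Your current approach needs 72 weeks run back to back, and you have about 43. Shared conditions also strengthen the comparison, because tailoring confounds donor with protocol.

First, spend about four weeks revisiting bile and inoculum together. In static, low-oxygen culture, bile restrains bacteria and commensals can reduce bile damage, so testing them separately may have forced your dilute bile and tiny inoculum. To check this in your jejunal cells, take your most and least robust finished donors and cross three bile levels (say your current one, 2 and 4 mM) with two inocula in duplicate, under low oxygen with immune cells, making 24 inserts plus controls. If your bile lacks phospholipid, add lecithin at about one mole per four of bile salt to reduce toxicity. Choose a forgiving condition as near the fasted level of 4 mM as viability and barrier allow, even if that bile damages sterile wells. If nothing improves, keep your current settings. Either way, frozen, single-use inocula with checked recovery will cut the fiddling.

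Then give each new donor one qualification run of about 12 inserts, seeded generously with a fixed differentiation time. Run medium alone, bile alone, bile with bacteria, and the complete model in triplicate. Set TEER and dextran pass criteria beforehand, using only the medium-alone controls so that you don't exclude real differences in response, and check the complete model against those wells. Bile alone needn't pass, since it can fail in a donor whose complete model works. Troubleshoot only failures, starting with seeding density.

For the comparison itself, use duplicates across three independent passages, which tell you more than quadruplicates in one. Work in overlapping batches of two or three donors, each with the same reference donor, and rerun your original three under the final protocol. Allow six months, leaving three for repeats and analysis.

To save money, use TEER throughout, dextran at endpoints, and the ten-plex only on final experiments, freezing supernatants to run together with donors spread across plates. Reserve single lots of matrix and kits, and if you coat inserts with matrix, try collagen IV during the pilot. Start expanding and banking all eight now, since slow growers could set your schedule.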